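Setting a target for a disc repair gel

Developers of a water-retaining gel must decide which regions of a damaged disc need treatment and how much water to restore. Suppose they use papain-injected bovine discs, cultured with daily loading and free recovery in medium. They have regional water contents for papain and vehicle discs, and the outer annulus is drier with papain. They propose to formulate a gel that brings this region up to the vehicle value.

A restoration target should come from fresh tissue. The outer annulus of a cultured control can swell above its native water content while papain-treated tissue stays near it. A gel designed to close that gap would then overhydrate the annulus.

Before formulating, repeat the culture with each animal's discs randomized to day 0, vehicle and papain. Sample the day 0 discs at dissection, keep washing uniform, and harvest the others at one point in the loading cycle. Weigh each region immediately, lyophilize it, and calculate water (%) = 100 × (wet − dry)/wet. Estimate the three pairwise differences with adjusted confidence intervals, allowing for animal.

The deficit to restore is day 0 minus papain. If its interval lies within a margin around zero chosen beforehand, the region has no meaningful water deficit. Its matrix may still be damaged, which calls for a glycosaminoglycan assay.

Evidence for control swelling is slight and varies among laboratories, so developers should confirm it with fresh and vehicle discs in their own system.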